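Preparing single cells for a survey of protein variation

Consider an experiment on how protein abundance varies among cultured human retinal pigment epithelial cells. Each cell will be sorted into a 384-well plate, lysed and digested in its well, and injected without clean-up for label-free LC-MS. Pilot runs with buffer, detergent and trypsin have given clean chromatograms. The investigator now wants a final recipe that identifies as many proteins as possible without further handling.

Add dithiothreitol (DTT) to the master mix and omit alkylation. The pilot recipe limits handling, but leaves cysteines free to oxidize or remain in disulfides, so their peptides go unidentified. DTT keeps them reduced during digestion, and acid suppresses reoxidation afterward. The following amounts are starting points.

1. Freshly combine 1 mM DTT, 100 mM TEAB (pH 8.5), 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. The second protease reduces missed cleavages, and this little detergent can suffice.
2. Sort each cell into 1 µL and digest for two hours at 50 °C, preventing evaporation.
3. Promptly add 3 µL of 0.5% TFA to reach about pH 2. Keep cold until injection.
4. Search with fixed carbamidomethylation off, or the recovered peptides will stay hidden.

Gains may approach a fifth in precursors and a tenth in proteins, but results across laboratories are mixed. Compare 0, 0.5, 1 and 2 mM DTT on size-matched cells from one plate, in random injection order, without match-between-runs or multi-cell references. Adopt the lowest concentration at which cysteine precursors plateau without harming total identifications or cleavage.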